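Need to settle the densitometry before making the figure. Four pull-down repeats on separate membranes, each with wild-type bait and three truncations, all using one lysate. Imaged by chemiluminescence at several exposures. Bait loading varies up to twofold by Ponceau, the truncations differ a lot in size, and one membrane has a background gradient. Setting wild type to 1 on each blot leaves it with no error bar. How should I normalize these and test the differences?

Normalize prey to the molar amount of bait in each lane, take logs, and analyze with membrane as a blocking factor. Don't set wild type to 1 before testing, since the blocking handles differences between blots.

Choose one exposure per membrane with no saturated pixels in any measured band, and quantify the raw file. Band ratios should hold steady in a neighboring exposure. Subtract local background from just above and below each band, or use lane profiles with a sloping baseline, which should deal with the gradient. Keep that membrane unless the bands are obscured, and check that omitting it gives similar estimates.

Ponceau roughly reports mass, so divide each bait band's intensity by its molecular weight, including the tag. Otherwise, the short constructs get credit for extra binding simply because more molecules are present. Measure only the intact bait band, then divide prey signal by this corrected value. This assumes capture is proportional to bait, so confirm any difference of around twofold or less with matched molar loading. With one lysate, you need no input correction.

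On the log2 ratios, run a two-way ANOVA with construct and membrane as factors and no interaction, followed by Dunnett's test of each truncation against wild type. In Prism, this is repeated-measures one-way ANOVA with each membrane as a row and sphericity assumed. Back-transform the differences to fold changes with 95% confidence intervals. If a truncation gives nothing above background, report it as undetected and leave it out of the test.

For the figure, plot the four values relative to wild type for each truncation on a log axis, with the geometric mean and confidence interval. Wild type can be a reference line at 1, because its variability is already included in those intervals. Give each membrane its own symbol and show the Ponceau beneath a representative blot. State in the legend that these are four pull-downs from one lysate, so they measure technical reproducibility.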